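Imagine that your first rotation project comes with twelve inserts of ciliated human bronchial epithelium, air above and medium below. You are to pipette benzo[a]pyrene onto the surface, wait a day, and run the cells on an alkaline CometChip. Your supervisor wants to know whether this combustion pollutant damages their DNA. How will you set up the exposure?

Put 0.25 mM hydroxyurea and 2.5 µM AraC in the bottom compartment for all 24 hours. You need these repair inhibitors to turn adduct removal into visible breaks, and without them benzo[a]pyrene looks harmless. Your monolayer protocol will tell you to add four times as much, but in this tissue that raises damage even with vehicle alone. At quarter strength, controls sit around 20% tail DNA, and benzo[a]pyrene shows from about 0.57 µg/cm². So divide both concentrations by four, and give your vehicle inserts the same pair.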